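A microbiologist growing ammonia-oxidising archaea would expect more ammonium to give more cells. Unless pyruvate rises too, growth can stop early, probably because pyruvate is spent removing peroxide. Their product, nitrite, keeps accumulating and conceals the shortage. In general, ample fuel and signs of life don't establish that every need is met.

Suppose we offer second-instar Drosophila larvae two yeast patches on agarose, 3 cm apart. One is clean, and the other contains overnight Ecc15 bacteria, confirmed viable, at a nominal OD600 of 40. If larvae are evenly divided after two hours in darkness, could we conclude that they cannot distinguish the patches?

Notice that the test assumes cells are fully active because they have some food. When another requirement is unmet, their output falls unnoticed. Match the parts:

- Ammonium corresponds to yeast, the visible supply.
- Pyruvate corresponds to fresh nutrients, here unidentified.
- Nitrite corresponds to viability, the misleading reassurance.
- Lost growth corresponds to lost repellence.

Avoidance will therefore read low, and we would underrate the larvae's senses.

Remember that the plate contributes to the stimulus. Larvae leave Ecc15-laden yeast on nutrient agar but stay on agarose, apparently because the bacteria need more than paste to restart metabolism. Rest both patches on LB agar for 30 minutes, add larvae, and score through at least two hours before interpreting an even split.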